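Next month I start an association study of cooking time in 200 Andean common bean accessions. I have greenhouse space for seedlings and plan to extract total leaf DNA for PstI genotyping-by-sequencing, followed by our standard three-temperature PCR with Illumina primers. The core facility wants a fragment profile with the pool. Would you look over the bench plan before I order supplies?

Add Triton X-100 to your order, and confirm that your primers are long enough to anneal at 72°C. With your planned extracts, mitochondrial DNA can produce a band around 90 bp that dominates the library. It is easily mistaken for dimer, sending people to their adapters while the template stays in every sample.

I would build in three measures.

1. Deplete organelle DNA before extraction. Take up the leaf powder in 800 μl of 100 mM Tris-HCl (pH 8), 50 mM NaCl, 0.5% Triton X-100 and 1% β-mercaptoethanol. After 10 minutes at 200 g, keep only the pellet.
2. Change the cycling to 2 minutes at 95°C, 24 rounds of 95°C and 72°C for 20 seconds each, and a final 5 minutes at 72°C.
3. Examine the libraries, then purify the pool's 200 to 500 bp range on 2.5% agarose.

The first two jointly suppress the band. Imperfect primer binding probably creates it, but a small adapter-bearing mitochondrial fragment is still a candidate. Include a no-template PCR, and troubleshoot primers or contamination if it gives an equally strong band. Otherwise, proceed with this workflow.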